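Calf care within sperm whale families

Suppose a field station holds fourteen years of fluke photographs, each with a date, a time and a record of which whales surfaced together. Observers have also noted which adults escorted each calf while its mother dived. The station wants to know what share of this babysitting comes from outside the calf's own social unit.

Examine association year by year before deciding who counts as an outsider. The customary rule links whales identified within two hours of each other in at least two years. Its links never expire, so gradually merging units become one throughout the record, and early babysitting between them is scored as internal. Searching for a single bridging link misses this, because mergers create many.

Treat the rule's units as provisional. For each well-observed year, calculate every pair's half-weight index, 2x/(a+b), where x counts days sharing a surface cluster and a and b count each whale's days identified. Divide each unit's yearly network by eigenvector modularity. Values above roughly 0.3 suggest subdivision, although whales with absolute eigenvector values below 0.1 are uncertainly placed.

Then tabulate the subsets' days together and apart. If separation gives way to lasting, near-constant company, keep the original units and date their merger. If company merely fluctuates, keep one unit with labelled modules. No validated cutoff distinguishes these patterns, so calculate outside care both pooled and split. Sparse years cannot demonstrate cohesion.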